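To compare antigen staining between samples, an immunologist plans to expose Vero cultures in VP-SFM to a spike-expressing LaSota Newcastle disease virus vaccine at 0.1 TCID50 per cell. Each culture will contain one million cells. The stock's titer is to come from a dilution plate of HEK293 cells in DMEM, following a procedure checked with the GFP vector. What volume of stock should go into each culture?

Dividing by the HEK293 titer would deliver more virus than intended. The reason follows from how wells become positive.

Let a well receive volume v of stock containing c particles per mL. Let q be the chance that a particle starts an infection that becomes visible. Under a Poisson model,

P(positive) = 1 − exp(−qcv).

Half the wells are positive when qcv = ln 2, so the measured titer is T = qc/ln 2.

The factor q belongs to the construct and setup together. Spike-expressing LaSota reads lower on HEK293 in DMEM than on Vero in VP-SFM, so its q is lower there. The GFP vector reads similarly on both by day 7, so checking with it misses the difference. The required volume is 0.1 × 10⁶/T, and a low T inflates it.

Titrate the vaccine itself on adherent Vero in VP-SFM, using serial dilutions with 1 µg/mL trypsin. Score on days 4 and 7 and obtain T in TCID50/mL by Spearman–Kärber. Add 10⁵/T mL to each culture, using that Vero value.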